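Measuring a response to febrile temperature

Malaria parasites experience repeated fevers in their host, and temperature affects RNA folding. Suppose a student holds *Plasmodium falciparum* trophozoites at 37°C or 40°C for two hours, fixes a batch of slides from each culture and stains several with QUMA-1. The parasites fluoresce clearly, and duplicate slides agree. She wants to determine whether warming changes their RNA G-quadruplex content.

The natural first move is to outline each parasite and compare total brightness. This overstates the RNA contribution, however well duplicates agree. The dye is RNA-selective in human cells, but in fixed *P. falciparum* much of its fluorescence appears nuclear and is removed by DNase, while RNase removes only some. Telomeric DNA quadruplexes are a likely but unproven source. Because the evidence is slight, the student must establish the proportions herself.

For each temperature, she should permeabilise spare slides and expose them to buffer, DNase at about 0.12 U/µl, RNases A and T1, or all the enzymes together for one hour at 37°C. She then stains with 1 µM QUMA-1 and DAPI, reserving an unstained slide and checking that DNase abolishes the DAPI signal.

In stage-matched parasites, she measures nuclei and cytoplasm separately wherever possible. Each enzyme's approximate share is (buffer-only − digested)/(buffer-only − unstained). Only the component lost with RNase and retained with DNase should be compared between temperatures as candidate RNA quadruplexes. Even that does not measure folding in living parasites.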